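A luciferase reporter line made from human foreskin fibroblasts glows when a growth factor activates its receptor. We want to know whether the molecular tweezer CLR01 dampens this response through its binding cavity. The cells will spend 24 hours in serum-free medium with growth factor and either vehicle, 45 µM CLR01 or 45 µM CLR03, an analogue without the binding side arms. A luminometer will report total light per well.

Total light equals the number of healthy cells multiplied by the light per cell. Set vehicle to 1. If CLR01 spares the cells and leaves a fraction r of their response, its wells read r. If CLR03 leaves signaling alone but only a fraction v of cells survive, its wells read about v. Therefore:

Apparent inhibition ≈ 1 − r/v.

This equals the true inhibition only when v is 1. Supposing r were 0.6 and v were 0.75, a 40% effect would look like 20%.

Here v may well fall below 1. In serum-free fibroblasts, a day of CLR03 above about 17 µM can lower viability, while CLR01 appears tolerated through 50 µM. That boundary has little evidence behind it, so measure yours.

Titrate both compounds under reporter conditions, using MTT and nuclear counts, and accept doses retaining 90% of vehicle values. Compare the compounds at equal doses that both pass, perhaps 5 and 15 µM. Unless CLR03 also passes at 45 µM, compare that CLR01 dose with vehicle, checking viability alongside, and report its cavity dependence as untested.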